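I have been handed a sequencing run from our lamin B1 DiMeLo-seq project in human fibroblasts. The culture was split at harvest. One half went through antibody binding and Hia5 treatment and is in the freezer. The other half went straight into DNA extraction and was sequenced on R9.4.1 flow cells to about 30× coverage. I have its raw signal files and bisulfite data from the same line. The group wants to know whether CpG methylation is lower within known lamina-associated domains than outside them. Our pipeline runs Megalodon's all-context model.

The project name makes me pause over the caller. Megalodon's all-context model loses much of its CpG accuracy when R9.4.1 reads also carry enzymatically added 6mA, probably because nearby methylated adenines shift the current into unfamiliar patterns. For such reads I would call CpGs with Nanopolish or nanoHiMe.

But which half was sequenced? It was the half extracted at harvest, which never met Hia5. Human DNA has little or no 6mA of its own, so that interference has no source here. Megalodon calls CpGs well on such DNA, and I will use our usual pipeline.

First, I will run Megalodon on the raw signal with the R9.4.1 model, mapping to the same reference assembly as the domain annotations and bisulfite data.

Second, I will keep the 5mC calls at CpGs and apply our normal confidence filter. At each site, the methylation fraction is the number of methylated calls divided by the sum of methylated and unmethylated calls. Uncertain calls stay out of both counts. I have no use for the adenine output, since there is no label to find.

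Third, I will compare these fractions with the bisulfite values at well-covered sites, both inside and outside the domains. At this depth I expect a genome-wide correlation of roughly 0.9. I will also look at the mean of nanopore minus bisulfite, because correlation cannot reveal a constant offset.

Finally, I will average methylation within each domain and each intervening region, then compare the two groups. I will summarise by region because neighbouring CpGs are not independent, and I will note that the result describes a single culture.

If the frozen half is later sequenced on these flow cells, it will need a different CpG caller. Today's run can go ahead as it stands.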